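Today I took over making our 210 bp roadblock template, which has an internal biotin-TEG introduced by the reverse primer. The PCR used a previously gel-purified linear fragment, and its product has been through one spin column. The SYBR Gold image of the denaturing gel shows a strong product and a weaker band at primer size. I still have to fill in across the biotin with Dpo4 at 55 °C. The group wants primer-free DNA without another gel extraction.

Most people would drop Exonuclease I into the finished fill-in, since the buffer suits both enzymes. With primers showing on my gel, that could trade one contaminant for a more stubborn one. Short matches between primers become more stable on cooling to 37 °C, and Dpo4 is still active enough to build them into dimers. A nuclease specific for single strands will not clear those, and the last column may not either.

What matters most is that the polymerase and dNTPs are gone before digestion starts. A quick heat treatment will not achieve that, because Dpo4 is thermostable. My order of work is therefore as follows.

1. Move the reaction onto a purification column as soon as its time at 55 °C is up. Some primer may come through, but nothing will remain to extend it.
2. Supply magnesium by adding ThermoPol buffer to 1X, and save an aliquot.
3. Digest the cooled sample at 37 °C for 4 minutes, using 0.5 µl of Thermolabile Exonuclease I for every 100 µl.
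4. Keep it on ice while the block warms, then give it 1 minute at 80 °C.
5. Bind it to a fresh column, wash twice and elute with 10 mM Tris-HCl, pH 8.0.
6. Run the product beside the saved aliquot on both native and denaturing gels.

I want to see the 210 bp template alone. Fresh material running between it and the primer position would suggest dimers, and I would gel-purify or start over, as further digestion is unlikely to remove them. That check matters because the evidence is qualitative and from a single laboratory. Severity probably varies with primer amount and complementarity.

For future batches, I can drop step 1 if a sensitive gel shows that PCR used up the primers, but never for an unchecked sample. If we ever amplify from plasmid, I will return to gel extraction, because Exonuclease I leaves plasmid intact.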